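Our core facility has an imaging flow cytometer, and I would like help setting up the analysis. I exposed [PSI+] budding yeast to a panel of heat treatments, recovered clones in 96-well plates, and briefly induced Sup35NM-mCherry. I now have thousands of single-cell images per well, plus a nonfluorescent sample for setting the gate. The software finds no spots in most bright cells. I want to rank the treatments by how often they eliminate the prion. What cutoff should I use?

The standard analysis gates on bright cells and calls spotless clones cured, but Sup35NM-mCherry leaves many [PSI+] cells spotless too. Cleavage probably reduces the supply of whole fusion while filling the cytoplasm with fluorescent pieces that cannot aggregate. A cytometer sees the same glow as a microscope, and collecting more cells will not remove the bias. Mark your current negatives as unresolved and rerun the clones this way.

1. Exchange the reporter for Sup35NM-GFP, or Sup35NM-TagRFP-T if your channels require red. This matters far more than the cutoff. Do not spend time on MG132 or on PEP4 or PRB1 deletions, which do not bring the spots back.

2. Reserve wells on every plate for verified [PSI+] and [psi-][pin-] cells carrying that same construct. Your nonfluorescent sample cannot tell you whether aggregates are detectable.

3. Run an induction time course, using 50 µM copper sulfate if your promoter is copper-responsive. Adopt the earliest time with obvious spots in the positive wells, and stagger induction so that all wells are read at that interval.

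4. Gate on focused, single, fluorescent cells. Tune spot detection on the two controls, inspect their image galleries, and fix the settings. If a plate's positive wells look smooth, accept no negatives from it.

5. For each well, divide spot-containing cells by gated cells and compare the result with both controls. Leave intermediate wells unresolved. Give rings and rods their own class, since they can arise newly in [psi-][PIN+] cells and may be miscounted as spots.

6. Verify the calls on uninduced cultures by semi-denaturing agarose electrophoresis. Cured clones should lack SDS-resistant Sup35.

7. Rank treatments by the number of cured clones divided by the number classified, and report how many remain unresolved.

Cleavage has not been proved to be the cause, but your control wells will show directly whether the replacement works on this instrument.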